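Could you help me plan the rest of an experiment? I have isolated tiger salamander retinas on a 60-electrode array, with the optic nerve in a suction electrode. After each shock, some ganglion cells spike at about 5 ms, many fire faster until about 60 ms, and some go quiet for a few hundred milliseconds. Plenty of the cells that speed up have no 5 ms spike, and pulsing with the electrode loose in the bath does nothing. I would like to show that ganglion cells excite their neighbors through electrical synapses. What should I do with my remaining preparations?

The deciding experiment is to block gap junctions and judge the excitation and the pause separately. A missing early spike shows only that you detected no antidromic spike, and your bath control shows only that the nerve must be stimulated. Neither excludes a change in excitability caused by that stimulation. Expect the excitation to survive a blocker that removes the pause.

1. Choose cells firing above 1 Hz, so that suppression is visible. Give 100–200 shocks in darkness, 1–1.5 seconds apart.

2. Use bin edges of 0, 10, 20, 40, 80, 160, 320 and 640 ms. Compare each bin's rate with the 320 ms before the shock, bootstrapping trials with Bonferroni correction. Confirm antidromic latency in the raw traces.

3. Repeat on the same cells in 100 µM meclofenamic acid. Loss of suppression shows that the drug acted. Do not credit coupling with any excitation that remains.

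4. Separately, apply 100 µM picrotoxin with 1 µM strychnine. Suppression that disappears under both treatments supports a route through coupled inhibitory amacrine cells.

5. Raise potassium to 13 mM, replacing sodium. More excited cells with an unchanged antidromic fraction would fit an excitability effect. This is only suggestive, because potassium also alters the network and which cells qualify.

6. If you add flicker, fit a sigmoid to spike probability against the filtered stimulus at each delay, with both bounds free. A higher floor indicates nonspecific firing, and a lower ceiling indicates reduced gain.

If excitation survives step 3, write that coupling alone is unlikely to explain it and that a transient change in intrinsic excitability is plausible. Evidence for that explanation is thin and indirect, since blockade may be partial and excitatory chemical synapses and efferent fibers remain possible. Check your cells without antidromic spikes as their own group. The pause is likely to be your stronger evidence of feedback.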